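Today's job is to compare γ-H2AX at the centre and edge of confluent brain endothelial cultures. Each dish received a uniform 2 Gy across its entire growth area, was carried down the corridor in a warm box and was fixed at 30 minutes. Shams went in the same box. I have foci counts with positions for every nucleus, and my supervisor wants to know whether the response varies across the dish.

The corridor makes me pause. After partial irradiation, carrying dishes can reduce damage in unexposed cells, probably by diluting the messengers that keep a cell-to-cell relay going. Here, however, every cell received 2 Gy. I am scoring directly irradiated nuclei, and there is no unexposed region depending on a relayed signal, so I need no stationary comparison.

I will calculate mean foci per nucleus at the centre and edge, subtract the corresponding sham means and compare the two regions within each dish, using independent cultures as replicates.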